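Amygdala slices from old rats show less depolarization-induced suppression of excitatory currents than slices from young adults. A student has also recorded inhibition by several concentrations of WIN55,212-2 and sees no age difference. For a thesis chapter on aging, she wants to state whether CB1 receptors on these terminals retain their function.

Let S be the signal an agonist generates at full occupancy, proportional to its efficacy times the number of working receptors. Because downstream machinery saturates, maximal inhibition scales as S/(1 + S). If aging leaves a fraction f of that signal, then:

old maximum/young maximum = f(1 + S)/(1 + fS)

This ratio approaches 1 for strong agonists and f for weak ones. WIN is therefore a poor detector. Even its EC50 can stay put despite severe impairment, although pure receptor loss should raise it, so ligand-specific coupling may also matter.

She should consequently test the partial agonist THC and the endogenous agonist 2-AG at both ages. Starting ranges are 0.01–1 µM and 0.1–10 µM respectively, extended as slices require, with stimulation at 0.1 Hz. She should fit logistic curves to 100 × (1 − drug current/baseline current) and compare midpoints and plateaus.

If both responses decline, CB1 signaling is impaired. If neither does, endocannabinoid supply becomes the suspect. The evidence is thin and inconsistent across labs, so she should check all three ligands in slices from the same animals.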